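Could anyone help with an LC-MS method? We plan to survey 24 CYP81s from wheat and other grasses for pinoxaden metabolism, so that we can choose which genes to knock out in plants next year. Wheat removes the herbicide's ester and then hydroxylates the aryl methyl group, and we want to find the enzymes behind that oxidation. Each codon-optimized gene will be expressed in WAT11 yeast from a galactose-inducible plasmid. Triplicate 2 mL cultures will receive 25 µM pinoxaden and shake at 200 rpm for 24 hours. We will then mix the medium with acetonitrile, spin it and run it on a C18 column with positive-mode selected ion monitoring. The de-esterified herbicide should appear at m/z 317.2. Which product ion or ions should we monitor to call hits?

My starting point is that hydroxylation adds one oxygen, so the de-esterified herbicide should give an alcohol at 317.2 + 16.0 = 333.2. Before monitoring that alone, I need to consider whether an active enzyme could leave little of it.

Could the ester survive and shift the product mass? It hydrolyzes readily, and 24 hours in culture should supply plenty of the de-esterified substrate. Could the alcohol be glucosylated? That happens in wheat, but yeast lacks the corresponding plant glucosyltransferases. Could it stay inside the cells? Some might, but I'd expect a small, fairly polar metabolite to reach the medium, and it retains the core that ionizes in positive mode.

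What I can't dismiss is further oxidation. Hydroxylating an aryl methyl group makes a primary benzylic alcohol, which will spend hours with an overexpressed P450 and living yeast containing alcohol and aldehyde dehydrogenases. Either the P450 or the host could take it further. Losing two hydrogens gives the aldehyde at 333.2 − 2.0 = 331.2, and adding an oxygen to that gives the acid at 331.2 + 16.0 = 347.2.

Yeast also reduces aromatic aldehydes well, so the alcohol may still dominate. But nothing here guarantees that, and selected ion monitoring won't let me recover unrecorded masses afterward. With a single late sample, a very active enzyme could look weak and be left off the knockout list, whereas two extra channels cost almost nothing.

I would therefore monitor m/z 333.2, 331.2 and 347.2 alongside 317.2, and call a hit on a reproducible, chromatographically distinct peak in any of the three product channels above identically treated empty-vector cultures. I'm fairly confident this set will catch the active enzymes, with 333.2 the likeliest signal, but much less sure of the proportions. Because oxidation elsewhere on the molecule could give the same masses, I would confirm the position against an authentic standard before choosing genes to knock out.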